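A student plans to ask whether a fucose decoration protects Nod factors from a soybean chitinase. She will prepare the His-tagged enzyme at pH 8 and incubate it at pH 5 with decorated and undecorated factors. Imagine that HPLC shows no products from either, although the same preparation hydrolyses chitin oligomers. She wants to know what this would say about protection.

A chitinase able to cleave Nod factors can appear active only on chitin oligomers when extracted at pH 8 and assayed at pH 5.

**Would her traces demonstrate protection?** They would not, because that requires cleavage of the undecorated factor. Acidity, damage during preparation or a rate too low to detect might be hiding it.

**What should she run next?** She should share one pellet between her original purification and one at pH 7.5. The new eluate immediately receives its own volume of glycerol, is adjusted to pH 7.0 and is used fresh. Equal doses of each preparation then meet both substrates for 12 hours in pH 5 acetate and in pH 7 phosphate. Empty-vector and oligomer controls run alongside, and mass spectrometry checks any products.

**How should she act on the outcome?** Continued blanks call for more enzyme, further Nod factors and a known hydrolase such as MtNFH1 before she accepts them. She should judge the decoration only under conditions in which her enzyme cuts the undecorated factor.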